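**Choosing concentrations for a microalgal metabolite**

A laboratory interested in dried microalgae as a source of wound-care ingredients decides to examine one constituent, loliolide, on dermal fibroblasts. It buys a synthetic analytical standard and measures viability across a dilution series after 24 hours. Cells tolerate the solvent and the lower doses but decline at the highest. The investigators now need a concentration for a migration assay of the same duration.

The curve can be used directly. Crude lysates of dried algae require more care, because residues of the growth medium can exaggerate toxicity unless the biomass is washed in isotonic medium before it is broken. A synthetic standard, however, has never been in an algal culture and carries no such residue. The investigators should therefore test closer dilutions around the threshold, holding the solvent constant, and select roughly half the highest tolerated concentration. They should then confirm that the fibroblasts remain viable under the conditions of the migration assay.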